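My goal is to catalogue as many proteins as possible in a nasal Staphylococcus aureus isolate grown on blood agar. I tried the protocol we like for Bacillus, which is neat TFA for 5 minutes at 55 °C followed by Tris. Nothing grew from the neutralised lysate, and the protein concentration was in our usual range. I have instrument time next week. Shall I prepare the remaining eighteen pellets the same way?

Start with bead-beating instead. In S. aureus, that TFA treatment can cost about two thirds of your peptide identifications while sterility and protein yield look reassuring.

Heat 2 OD units in 500 µL of 2% SDS at 95 °C for 10 minutes. Beat with 0.1 mm silica beads at 6.5 m/s for three 45-second bursts, resting for 90 seconds between them. Clarify, clean up on SP3 beads and digest.

Evidence across strains is thin, so compare both methods in triplicate from one culture, with equal peptide loads and match-between-runs off. Let peptide identifications decide.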